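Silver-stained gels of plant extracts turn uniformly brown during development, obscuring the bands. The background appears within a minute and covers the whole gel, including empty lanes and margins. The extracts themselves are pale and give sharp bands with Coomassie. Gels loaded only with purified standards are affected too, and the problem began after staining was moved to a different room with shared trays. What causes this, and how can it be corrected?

The likeliest cause is contamination of the shared trays, with the new room's water next. Residual silver, protein, detergent or reducing agents can cause silver to deposit across the gel. Brown margins and affected standards-only gels rule out the plant extracts.

1. Dirty trays are best replaced with new or dedicated glass ones. Wash with laboratory detergent, rinse with ethanol, then rinse thoroughly with ultrapure water. Old silver deposits can be removed from glass with dilute nitric acid in a hood, well away from ethanol, but a new dish is simpler. Handle gels by their edges with rinsed, powder-free gloves.
2. Poor water introduces chloride, metals and organics. Use fresh 18 MΩ·cm water for every solution and rinse, avoiding shared carboys and wash bottles. Cloudiness after adding a drop of silver nitrate shows that the water is unsuitable, although a clear result does not exclude organics.
3. A warmer room speeds background development. Keep the developer at about 18 to 20 °C and work away from direct sunlight.
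4. Reagents or rinsing may have changed with the move. Make fresh thiosulfate and developer, adding formaldehyde just before use. A typical protocol uses one minute in 0.02% sodium thiosulfate, 20 minutes in cold 0.1% silver nitrate, and two one-minute water rinses after each. Develop in 2% sodium carbonate with 0.04% formalin, replacing it as soon as it yellows, and stop with 5% acetic acid.

To identify the cause in one attempt, cut a gel of standards into four strips and stain them side by side, testing shared and new trays each with the current water and known good water. Make the solutions with the corresponding water. If all four turn brown, check temperature, replace the reagents, and extend fixation and washing to remove residual SDS and glycine.

An important gel can often be rescued by destaining in freshly mixed 15 mM potassium ferricyanide and 50 mM sodium thiosulfate. Rinse out the acid stop first, then destain, wash until colorless and restain. Colloidal Coomassie is a dependable substitute in the meantime.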